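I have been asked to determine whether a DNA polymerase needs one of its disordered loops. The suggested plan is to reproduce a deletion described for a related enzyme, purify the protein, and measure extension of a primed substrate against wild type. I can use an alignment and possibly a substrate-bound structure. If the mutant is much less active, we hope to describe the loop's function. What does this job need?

A quick result could credit the loop body for work done by one residue at its edge. That happens in hairpin extension by a fish Pol θ domain, where restoring a single hinge arginine rescues a borrowed deletion. I cannot assume the same of my enzyme, but I can check.

I will start by placing the endpoints on the substrate-bound structure, or looking for conserved edge residues if I have only the alignment. If the cut removes a contact or such a residue, I will also build an interior deletion and a version restoring just the suspect residue. Neither normal binding nor a second substrate would replace those proteins.

Then I will titrate everything against wild type on our substrate. Full rescue points to the boundary, which I can confirm by alanine substitution in the intact loop. Partial rescue leaves room for both. No rescue means checking folding and trying a smaller interior cut.

I will credit the body only if hinge-sparing deletions and point mutations within it both weaken a folded enzyme.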